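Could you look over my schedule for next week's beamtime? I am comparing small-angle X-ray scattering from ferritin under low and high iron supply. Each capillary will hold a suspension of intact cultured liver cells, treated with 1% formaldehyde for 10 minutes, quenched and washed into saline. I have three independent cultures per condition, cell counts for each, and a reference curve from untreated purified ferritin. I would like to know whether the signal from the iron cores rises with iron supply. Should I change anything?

Keep your fixation as it is. The time to worry about 1% formaldehyde is when it is added to purified protein in solution, where it can cause aggregation within 10 minutes and inflate the apparent size. For such samples I would suggest BS³. Your fixative goes onto intact cells, and your only purified sample never meets it, so there is no reason to lower the dose or change reagent.

1. Fix all cultures with the same timing, and save the final wash as a background.
2. Load comparable cell densities, and check that settling does not change the amount of material in the beam.
3. Collect short frames, and discard any that drift with radiation exposure.
4. Correct for transmission, subtract the wash, and normalize to the amount of cells.
5. Compare the two iron conditions, treating each culture as one replicate.

Use the ferritin reference to judge whether the difference curve is consistent with iron cores. Whole cells naturally scatter strongly at the smallest angles, so a steep rise there is expected.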